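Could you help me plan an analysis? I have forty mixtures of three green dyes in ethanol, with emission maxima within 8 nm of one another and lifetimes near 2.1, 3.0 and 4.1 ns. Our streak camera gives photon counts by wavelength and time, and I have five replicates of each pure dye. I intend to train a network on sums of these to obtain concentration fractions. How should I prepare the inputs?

Make every wavelength's decay start at the same height. First sum your background-subtracted references, each expressed per unit concentration. Then discard dim channels with one fixed mask, since rescaling would magnify their noise, and divide each remaining channel by its own peak. Treat your forty mixtures identically.

Scaling the whole matrix lets the network lean on tiny spectral differences that real mixtures may not reproduce, so a dye can vanish from the predictions despite excellent synthetic scores. Support for this remedy is still narrow, so try both scalings on mixtures you pipette yourself.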